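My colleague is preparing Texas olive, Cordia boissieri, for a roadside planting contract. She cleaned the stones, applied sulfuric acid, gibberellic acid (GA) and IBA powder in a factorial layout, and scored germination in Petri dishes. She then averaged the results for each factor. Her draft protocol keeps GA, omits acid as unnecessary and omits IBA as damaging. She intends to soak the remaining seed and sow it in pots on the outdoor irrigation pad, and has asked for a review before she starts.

The draft removes two steps on evidence that may not carry over to pots. In this species, GA alone can look best in a dish yet barely improve on untreated seed outdoors, whereas acid, GA and IBA together can yield several times as many seedlings. Irrigation may leach GA before it gets through an intact endocarp, and IBA may cause mold only under constant wetness, although neither idea has been tested. I recommend these revisions.

1. Reread the dish counts combination by combination, using them mainly for doses. A flat average for acid can conceal harm in one pairing and benefit in another.
2. Above all, compare treatments on the irrigation pad, in the contract's potting soil and with routine watering. Allot about 70 stones each to no treatment, acid only, GA only, IBA only, acid plus GA, and all three.
3. For the full treatment, begin with 95% sulfuric acid for 120 minutes, working in a hood with acid protection. Acid applied later would degrade the hormones. Neutralize, wash and dry the stones.
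4. Soak them in 100 mg/L GA for 24 hours, drain and dry. Finish with 3% IBA powder, which would wash off if applied before the soak.
5. Record emergence for no less than two months. Outdoors, a typical seedling takes about a month to appear.
6. Analyze living seedlings per seed sown with a binomial model. A treatment-by-setting term will show whether the effects differ between pots and dishes. Should every group fail, run a viability test before drawing conclusions.

If the contract cannot wait, she should give most of the seed the full treatment and hold back small comparison groups. Support for this recipe comes from a single site, and the separate contributions of acid and IBA remain unknown. Her acid-plus-GA group will help show whether the powder can be omitted next season.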